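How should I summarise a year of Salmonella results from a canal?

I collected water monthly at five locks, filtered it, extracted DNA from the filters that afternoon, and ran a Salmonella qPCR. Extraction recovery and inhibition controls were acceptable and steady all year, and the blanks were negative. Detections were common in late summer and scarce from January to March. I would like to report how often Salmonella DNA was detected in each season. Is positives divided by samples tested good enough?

Yes, that is the right summary for your data.

A run of winter negatives deserves extra suspicion when it comes from selective culture. Rappaport-Vassiliadis and tetrathionate broths can both fail to recover Salmonella from surface water, sometimes for months together, even though it has grown in the pre-enrichment. People using that workflow should also streak the pre-enrichment directly on XLT-4, and wait for that plate before calling anything negative.

You extracted DNA straight from the filters. No cell had to survive or multiply in a selective broth to be counted, so that source of false seasonality is absent, and you have no reason to add a culture step. Your controls also give no sign that extraction or inhibition changed over the year.

For each season, divide qPCR-positive samples by samples with valid results, and show both counts. Break them down by lock too, since repeat visits to one place are not independent. Give the filtered volume and detection limit, and keep your wording about DNA detection, because the assay does not establish that the cells were alive.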